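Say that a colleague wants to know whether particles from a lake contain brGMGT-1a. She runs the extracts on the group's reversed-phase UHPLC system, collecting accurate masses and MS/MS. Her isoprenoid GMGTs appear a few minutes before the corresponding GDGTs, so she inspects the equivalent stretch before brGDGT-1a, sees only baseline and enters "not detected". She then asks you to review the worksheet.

A non-detection arises whenever the inspected stretch holds no peak, even if the compound elutes nearby. Her stretch follows the isoprenoid order. In marine extracts on one reversed-phase method, brGMGT-1a instead forms a double peak some 0.4 and 0.7 minutes behind brGDGT-1a, and practical experience points to the same order for lakes.

She should reopen m/z 1019.994, starting just after brGDGT-1a and then covering the full run. She should test each peak by accurate mass and against published MS/MS spectra, excluding the isomeric brGDGT-1b, and revise the entry if any match.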